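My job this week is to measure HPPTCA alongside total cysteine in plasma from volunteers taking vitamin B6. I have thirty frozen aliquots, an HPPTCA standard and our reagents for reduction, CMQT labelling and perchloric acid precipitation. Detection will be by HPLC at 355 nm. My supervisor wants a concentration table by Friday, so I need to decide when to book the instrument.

Ordinarily I would chill an unstable analyte and inject at once, but that would miss much of the HPPTCA. Unused CMQT labels it slowly once the acid is in, so its peak builds for roughly five hours, although cysteine scarcely moves. I will acidify samples and calibrators at nine, leave them at room temperature with the reagent still present, and spin and inject from two. The derivative should last at least two days. Since only one laboratory established this timing, I will first check one preparation hourly and the following morning.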